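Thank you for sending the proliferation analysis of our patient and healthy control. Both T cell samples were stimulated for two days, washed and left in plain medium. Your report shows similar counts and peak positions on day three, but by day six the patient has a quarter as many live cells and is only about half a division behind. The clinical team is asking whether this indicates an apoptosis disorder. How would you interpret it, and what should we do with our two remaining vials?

The pattern suggests poorer survival after stimulation ends, but it does not establish an apoptosis disorder. Half a division explains only about a 1.4-fold difference, leaving nearly threefold unaccounted for. Death is inferred here, and this is one comparison with one control. Classic apoptosis defects such as ALPS involve too little death, so this points the other way.

My first suspicion is that the patient's cells make too little IL-2 to sustain themselves in plain medium. Next come impaired cytokine responses or an intrinsic survival defect. Treatment, infection, sample handling or an excess of effector cells could also produce this.

I would thaw one vial alongside two or three similarly handled controls, check viability and naive/memory composition, and repeat the stimulation. Save day two supernatant for IL-2 measurement, then split into plain medium, IL-2 (100 U/mL), and IL-7 plus IL-15 (10 ng/mL each). Measure absolute counts, annexin V and dye dilution on days three to six, with CD25 on day three.

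Rescue by IL-2 with low secretion would favour a production problem. If rescue fails, use the last vial for STAT5 phosphorylation and targeted death assays. Otherwise, keep it frozen.

For now, I would tell the clinicians: "Initial proliferation is preserved, with reduced subsequent cell recovery of undetermined cause. Confirmatory testing is planned."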